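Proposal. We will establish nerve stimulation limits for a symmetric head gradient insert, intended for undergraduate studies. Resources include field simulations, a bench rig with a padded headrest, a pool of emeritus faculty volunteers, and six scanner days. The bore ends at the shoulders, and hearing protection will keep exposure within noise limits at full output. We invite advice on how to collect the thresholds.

Review. Noise would be most reviewers' concern, but the hearing protection deals with it. Mine is that the convenient test conditions differ from those of use. A body that can stop short of its intended position, but cannot pass it, yields errors that don't average out, and an unrepresentative group adds its own bias. Your padded rig and emeritus pool could both make the limits too generous.

For a symmetric coil this is only a suspicion. In asymmetric ones, the left-right axis, felt in the face, can stimulate at much lower amplitudes in the scanner than bench work or simulation predicts, despite rough agreement elsewhere. Footward displacement (about 20 mT/m per centimeter in one coil) and age probably contribute.

Please spend the scanner days on 20–30 people of undergraduate age, starting with any axis felt in the face. Use the actual RF coil, confirm full insertion on localizers, and repeat at 2 and 4 cm footward. That should show whether your insert shares the sensitivity.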